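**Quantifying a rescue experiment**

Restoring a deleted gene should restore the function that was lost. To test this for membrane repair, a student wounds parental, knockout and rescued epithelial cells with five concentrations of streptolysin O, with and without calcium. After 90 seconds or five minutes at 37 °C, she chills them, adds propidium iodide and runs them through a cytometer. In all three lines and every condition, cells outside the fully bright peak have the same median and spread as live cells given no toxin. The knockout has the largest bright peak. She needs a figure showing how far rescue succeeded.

Place one gate in the valley between the two peaks and count the cells above it. This customary analysis suits these data.

It would fall short if some cells had closed only part of their damage. Such cells stain weakly, raising the dim population's median or stretching it toward the bright peak, and a valley gate includes them among the healed. One must then gate at the upper limit of the unwounded population. The student's dim cells, however, have the median and spread of unwounded cells throughout the concentration range, even at 90 seconds. Each cell has either sealed or stayed open, and the valley separates these outcomes correctly.

With the gate fixed, select single cells consistently in all samples and read off the bright percentage, P. Obtain P₀ from the same line without toxin, and remove the contribution of previously dead cells:

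Unrepaired cells (%) = 100 × (P − P₀)/(100 − P₀).

Next, examine the calcium-free samples, especially at a concentration that leaves some cells unstained. Similar values across the three lines indicate that they sustained similar damage, allowing differences with calcium to be attributed to repair.

Draw a dose-response curve for each line, with a separate panel for each recovery time and error bars from independent experiments. Assess rescue in the region where parental cells mainly succeed but failures are starting to appear. Full rescue brings the curve back to the parental one, whereas partial rescue leaves it between parent and knockout. A gap that closes by five minutes suggests delayed repair. Images of attached cells provide independent confirmation.

Reports of graded resealing are few and do not all agree, so look at the dim population anew in each system you study. For this figure, an inset showing its match to the unwounded sample justifies the valley gate.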